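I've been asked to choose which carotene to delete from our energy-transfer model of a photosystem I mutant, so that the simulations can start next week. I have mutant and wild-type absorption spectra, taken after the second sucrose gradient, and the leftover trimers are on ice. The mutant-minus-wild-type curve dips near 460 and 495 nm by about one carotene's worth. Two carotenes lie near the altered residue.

Before deleting anything, I need evidence that a carotene is missing. Extra loose carotenoid in the wild type would give these same dips, even after two gradients, and HPLC would count it too. I'll put both leftovers through one more mild gradient together, rescan the trimers, normalize each 550–750 nm area to chlorophyll count, and compare the new subtraction with the old. If the dips disappear and the red difference stays put, the model keeps every carotene. If they shrink, I'll spin again. If they hold, I'll confirm the loss by pigment analysis before choosing a site.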